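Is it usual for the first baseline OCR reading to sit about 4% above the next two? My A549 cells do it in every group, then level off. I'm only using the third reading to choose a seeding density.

Yes, that's normal. The first reading is often slightly off while the temperature and sensors settle, and 4% in every group followed by a plateau is nothing to fix. The third reading is the right one to use.

Choose a density where OCR still rises in proportion to cell number and the monolayer is even and about 80 to 90% confluent. On a 96-well Seahorse, roughly 20 to 160 pmol/min is the usual baseline range. If two densities both look good, take the lower one to leave room for an FCCP response later.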